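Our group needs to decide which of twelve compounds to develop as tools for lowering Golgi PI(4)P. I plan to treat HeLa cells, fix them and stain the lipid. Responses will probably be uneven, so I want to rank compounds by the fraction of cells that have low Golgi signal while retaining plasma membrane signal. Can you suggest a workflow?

The ranking depends on untreated cells showing both pools. With antibody and saponin, even they would resemble hits, because the Golgi is missed. Switching to digitonin loses the plasma membrane instead. Use the recombinant probe SNAP-P4C, dye-labelled, with its full protocol, which shows both alongside endosomes.

1. Give cells 20 minutes at room temperature in PBS with 4% paraformaldehyde and 0.2% glutaraldehyde, added at 37°C.
2. Rinse twice and leave in 50 mM ammonium chloride/PBS for 20 minutes.
3. Working on ice, wash with pH 7.2 buffer containing 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂. Label for 45–60 minutes in buffer with 500 nM probe, 0.5% saponin and 5% BSA, then wash three times.
4. Apply 2% paraformaldehyde for 10 minutes on ice and another 10 at room temperature. Quench, rinse and mount.

Include a Golgi marker. In the first run, treat separate controls for 30 minutes with 100 nM PI4KIIIβ-IN-10 or GSK-A1 to confirm that Golgi and plasma membrane signals fall, respectively. Score each pool against its own vehicle distribution, since detection may differ between compartments, and advance the compounds with the most selectively responding cells.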